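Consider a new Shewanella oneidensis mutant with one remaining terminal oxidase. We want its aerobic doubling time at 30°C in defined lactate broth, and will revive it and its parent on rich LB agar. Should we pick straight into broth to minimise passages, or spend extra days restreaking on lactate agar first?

The shorter route changes nutrition and physical format together. Because physiological states outlive the conditions that create them, performance after such a jump may reflect the starting point. Immunologists face this with cultured natural killer cells, which can sicken recipient mice, probably through lingering activation. A few days without stimulation before transfer can prevent it.

Here, any legacy of LB might stall growth and be blamed on the missing oxidases. That is only a suspicion in Shewanella, but it has an unexplained precedent. Bordetella bronchiseptica retaining only the oxidase Cta1 fails in Stainer-Scholte broth when taken from Bordet-Gengou blood agar, yet grows well after passage on Stainer-Scholte agar.

Choose the restreak, and verify it once by inoculating broth at equal density from both agars, alongside the parent. If only the lactate-agar inoculum grows, history is implicated, and both strains should take that route. Suspect a true defect in this broth if the mutant fails from both.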